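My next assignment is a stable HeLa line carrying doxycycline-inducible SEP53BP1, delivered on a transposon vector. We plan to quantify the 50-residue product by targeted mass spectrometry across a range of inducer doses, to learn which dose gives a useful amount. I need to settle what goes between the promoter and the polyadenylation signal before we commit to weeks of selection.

I should start with the entire native V3 leader, about 400 nucleotides, ahead of the ORF, with both upstream AUGs switched to GCG. In transient pcDNA3 transfections of HEK293T, that design yields protein, while the ORF with only its Kozak context yields ample mRNA and no detectable product. The benefit is unproven for HeLa, this vector or stable expression, so I'll check protein and mRNA after induction against bare-ORF and empty-vector pools. The leader-bearing cassette will be my main build.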